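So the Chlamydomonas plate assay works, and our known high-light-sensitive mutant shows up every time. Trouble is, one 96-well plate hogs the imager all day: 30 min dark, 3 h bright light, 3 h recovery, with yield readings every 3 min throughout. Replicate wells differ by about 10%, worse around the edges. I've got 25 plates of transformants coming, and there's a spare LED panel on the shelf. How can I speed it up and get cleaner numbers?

Move the bright light treatment to the spare LED panel and use the imager only for three quick Fv/Fm readings per plate: before stress, after stress and after recovery. Those capture sensitivity and repair, and spare the cells about 120 saturating flashes that can add photoinhibition of their own.

For each plate, I'd dark adapt for 15 to 20 minutes and image, give 3 hours under the panel, then repeat the dark period and image. Allow 3 hours of recovery at 10 to 30 µmol, since repair works better in dim light, then dark adapt and image once more. Keep the dark periods identical, because Chlamydomonas undergoes state transitions in darkness that change Fm. Stagger plates by 5 to 10 minutes. If the panel covers four, two overlapping batches a day will clear all 25 in four days.

The edge scatter most likely comes from uneven light, heat or evaporation. Map the panel with a PAR meter, use only the area within about 10% of your current intensity, add a fan and check well temperature. Image a plate of wild type, then turn it 180 degrees and repeat. A pattern that stays put in the image is optical and needs a flat-field or illumination check, while one that turns with the plate arose during growth or treatment. If edges remain poor, fill the outer wells with medium, though using only 60 wells turns 25 full plates into 40.

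Use equal volumes of log-phase cells at similar density, and scatter about four wild-type and two mutant wells across each plate. Express each well as a fraction of its starting Fv/Fm, then compare it with the plate median. Retest anything about three robust standard deviations away in triplicate, saving full kinetics for confirmed hits.

Before the transformants arrive, run wild type and your mutant under the panel for 1, 2 and 3 hours. Its spectrum may change the effective dose, and a shorter exposure may separate them just as well.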